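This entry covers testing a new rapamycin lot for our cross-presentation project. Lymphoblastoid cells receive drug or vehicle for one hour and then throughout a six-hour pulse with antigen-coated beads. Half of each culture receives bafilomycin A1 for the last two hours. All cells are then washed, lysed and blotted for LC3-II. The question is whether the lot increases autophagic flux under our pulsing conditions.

1. Identify the readout, because it determines the controls. When rapamycin-treated B cells go on to stimulate T cells, IFN-γ can drop despite washing, even with peptide that needs no processing. Such assays require a matched peptide arm. These cells go straight into lysis buffer, so there is no T-cell response to suppress, and the standard flux analysis applies.

2. Quantify LC3-II within the detector's linear range and normalise to total protein. This keeps saturation and uneven loading from distorting the comparison.

3. Subtract the signal without bafilomycin from the signal with it, separately for rapamycin and vehicle. LC3-II is continually made and degraded, so its accumulation when degradation is blocked estimates flux better than a single band does.

4. Compare these differences across independent cultures, paired by day. Keep each day's four samples on one membrane, since transfer varies between blots.

5. Accept the lot if it reproducibly increases flux over vehicle. That directly answers the question, so record it as inducing autophagy in this line at the tested dose.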